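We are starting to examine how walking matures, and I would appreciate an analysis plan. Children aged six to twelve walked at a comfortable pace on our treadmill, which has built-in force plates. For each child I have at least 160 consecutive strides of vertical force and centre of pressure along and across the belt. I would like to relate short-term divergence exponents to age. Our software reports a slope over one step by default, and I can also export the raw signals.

Export the raw signals, because your most important choice is which stretch of each curve to fit. In healthy adults, the early climb takes roughly 0.5–0.75 stride for vertical force and 1.5–2 strides for centre of pressure across the belt. Along the belt it takes longer again, although that waveform recurs every step, so repetition rate is a poor guide. The default may capture nearly all of one climb and just the beginning of the others.

These are approximate visual impressions, and children may differ. If the bend moves with age, a fixed window would also cover different phases in younger and older children. Here is how I would proceed.

1. Keep exactly 150 strides per child. Apply no filter, and resample by spline to 200 points per stride.
2. Reconstruct each signal's state space from delayed copies. Set its delay where mutual information has its first minimum, and use false nearest neighbours to check whether five dimensions are enough.
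3. Give each state its closest partner outside its own cycle. Let y(t) be the average natural logarithm of the gap between partners after t strides.
4. Graph y(t) far enough to reveal the plateau, allowing extra time along the belt. This shows whether the adult timings carry over.
5. Find the total gain, R = max(y) − y(0). Regress y on t between its first arrivals at y(0) + 0.1R and y(0) + 0.9R, and record the slope as the exponent per stride.
6. Look at every fitted line on its graph. If most of the gain comes from a lengthy, shallow ascent, the rule is unsuitable for that curve.
7. Model the exponents against age, testing walking speed as a covariate, since older children may walk faster.
8. Repeat with somewhat different curve lengths and limits, such as 15% and 85%, to see whether the conclusion holds.

This defines the window consistently, although a gain in reliability has not been demonstrated. Include the default slopes so readers can relate your work to earlier reports.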